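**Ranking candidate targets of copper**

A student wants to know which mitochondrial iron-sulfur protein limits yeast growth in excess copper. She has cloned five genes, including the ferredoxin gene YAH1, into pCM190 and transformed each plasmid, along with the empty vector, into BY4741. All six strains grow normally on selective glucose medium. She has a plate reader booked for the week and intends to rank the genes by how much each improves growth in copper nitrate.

The host is BY4741, which carries a defect in Hap1, a regulator of respiratory genes. That suits her purpose. Screens like this can miss a target in Hap1-proficient strains such as W303, possibly because spare capacity makes extra protein redundant. They can also fail in strains lacking Sod2 or methionine sulfoxide reductases, where protection can vanish or reverse. Her strain already has the mild defect and retains those defenses, so she should proceed as planned.

1. Grow the transformants in yeast nitrogen base with 2% glucose and the required supplements, omitting doxycycline. Cluster assembly is essential on glucose, so respiratory medium is unnecessary.
2. Titrate copper nitrate on the empty-vector strain, starting around 0.6–1.1 mM. Choose a dose that clearly slows growth without stopping it.
3. Dilute exponential cultures to OD600 0.1 and follow growth at 30°C, with and without copper, in at least three independent experiments.
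4. Calculate each growth rate as ln(2)/doubling time and subtract the matching empty-vector rate. Also divide each gain by the fold overexpression from qRT-PCR, because one promoter does not express all genes equally.
5. Follow up hits and important negatives with partial loss-of-function alleles, at a dose that barely affects the wild type.
6. Retest hits with HAP1 restored. Loss of protection shows background dependence and does not disqualify a hit. This check is useful because evidence for the host effect is limited to ferredoxin and copper.
7. Measure damage, since a target's pathway neighbors can also protect. Preload cells with iron-55, remove the label, and incubate with or without copper. Count the label in the immunoprecipitated candidate, checking protein recovery.
8. Confirm that overexpression restores an essential downstream function, such as Rli1-dependent export of ribosomal subunits.

The six strains she has already made are all she needs for the initial ranking.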